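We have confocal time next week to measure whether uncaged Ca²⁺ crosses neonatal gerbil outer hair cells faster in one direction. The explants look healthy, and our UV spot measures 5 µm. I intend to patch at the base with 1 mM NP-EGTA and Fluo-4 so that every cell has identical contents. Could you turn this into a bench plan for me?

Leave out the patching and load by incubation. A basal pipette keeps feeding in unspent cage, which probably soaks up Ca²⁺ heading toward it. The spread can become severalfold slower and falsely lopsided, which costs you more than identical contents would gain.

1. Make 4 mM DMSO stocks of NP-EGTA AM and Fluo-4 AM.
2. Freshly dilute both to 20 µM in DMEM with 250 µM sulfinpyrazone to help retain the dye.
3. Give the explants 40 minutes at 37°C, wash three times with L-15, and image straight away at room temperature.
4. Aim at one pole of an intact cell. Begin around 5 ms, extending the flash only until the opposite pole responds.
5. Express each pixel as (F − F₀)/F₀, with F₀ its average before the flash. Regress distance on half-rise time to get speed.

Collect both directions from every batch and compare responses of similar height, because you will not know the internal concentrations. The evidence behind this advice is limited, so check that your result repeats across batches.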